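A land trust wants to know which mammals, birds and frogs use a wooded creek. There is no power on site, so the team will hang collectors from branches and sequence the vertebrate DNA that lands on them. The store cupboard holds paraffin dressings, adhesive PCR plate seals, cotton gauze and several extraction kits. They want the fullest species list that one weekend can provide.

A species reaches the list only if its DNA lands and stays, survives extraction, and then amplifies. For one collector, with each stage conditional on the previous ones:

p = P(capture) × P(recovery) × P(amplification and identification).

Stickiness targets only the first factor, and any gain can be lost in the others. The surface and kit must therefore be chosen together.

Start with dry sterile cotton gauze and DNeasy Blood & Tissue. Expect roughly twice the taxa that paraffin gauze gives at best, possibly because paraffin hinders extraction or PCR. Substituting Zymo Quick-DNA loses most of that advantage, and PowerSoil Pro or MagMAX loses more. Plate seals fail at amplification, giving multiple off-target bands that persist across kits, primers and inhibitor removal.

The procedure follows from the same factors.

1. For capture, mount 7.5 cm squares on decontaminated steel rings, open to falling and windblown particles. Hang them for two days, then freeze at −20°C.
2. For recovery, lyse each square whole for one hour without bead beating. Elute twice with 50 µL, waiting five minutes before the first spin.
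3. For amplification, use general vertebrate primers and also mammal primers with a human blocker, since each finds taxa the other misses. Begin at 40 cycles, adjust until bands are clean and correctly sized, and pool triplicates.
4. With n independent collectors, the chance of detection is 1 − (1 − p)^n. Wildlife has small p, so hang more than twelve, and never treat non-detection as absence.
5. Plentiful domestic animal DNA can show up even through a poor workflow, so count those species separately. Track wild taxa per collector, adding collectors while the accumulation curve rises.

The evidence for this ranking is narrow and does not separate material from area or mounting. To check it locally, hang equal-sized collectors together and allocate kits randomly.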